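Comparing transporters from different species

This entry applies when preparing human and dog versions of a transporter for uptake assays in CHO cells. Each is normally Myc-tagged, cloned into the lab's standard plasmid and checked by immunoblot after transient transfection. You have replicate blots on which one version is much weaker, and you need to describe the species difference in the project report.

1. Clone both orthologs into another vector before crediting the difference to species. A common backbone can restrict one coding sequence much more than the other, and replicates simply reproduce that restriction.
2. Choose a different 5′ untranslated region, because its interplay with the coding sequence may affect translation or mRNA stability. Keep Myc and the Kozak sequence fixed so that neither explains a change.
3. Test all four plasmids together from at least two preparations each, so that a bad day or DNA batch cannot mislead you.
4. Quantify a lysate dilution series against a loading control, because saturated or barely visible bands distort ratios.
5. Compare the dog/human ratio between vectors over repeated experiments. A general boost leaves it unchanged, whereas a shift shows vector dependence. The gap may disappear entirely. Pursue mRNA and turnover if it remains.
6. If you tested only one vector, name it and the cells, and state that no intrinsic difference is established. Little is known about the frequency or mechanism of this effect, so you cannot assume your pair is exempt.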